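Injury can erase the signal by which we recognise the injured. Myelin, the wrapping around nerve fibres, can thin into faint bridges between bright pieces after its fibre dies. Confocal microscopy shows gaps there, probably because the bridges fall below detection, and so probably exaggerates the loss.

A whole organ can vanish likewise. Fluorescent streptavidin outlines larval zebrafish livers by binding their biotin, but livers overproducing the protein UHRF1 stop staining with age, probably as specialised functions fail. Both methods work beautifully in healthy controls.

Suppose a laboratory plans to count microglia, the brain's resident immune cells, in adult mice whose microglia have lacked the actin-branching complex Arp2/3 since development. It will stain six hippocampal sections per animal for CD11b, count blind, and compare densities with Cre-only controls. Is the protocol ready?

This census equates being stained with being present, although abnormal cells may stop staining. CD11b-poor microglia would be overlooked like the faint myelin or the unstained liver, and the laboratory would report cell loss that hadn't occurred.

Evidence from one mouse model shows that these microglia, though reactive, can keep the immune marker CD45 low and separate into CD11b-high and CD11b-low populations. The reason is unknown. In sections, fewer than a fifth may stain for CD11b. The laboratory should find cells with another marker, IBA1, validated against nuclear PU.1 in both genotypes, or use parenchymal PU.1 if IBA1 fails. It should count that population, then score CD11b within it.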